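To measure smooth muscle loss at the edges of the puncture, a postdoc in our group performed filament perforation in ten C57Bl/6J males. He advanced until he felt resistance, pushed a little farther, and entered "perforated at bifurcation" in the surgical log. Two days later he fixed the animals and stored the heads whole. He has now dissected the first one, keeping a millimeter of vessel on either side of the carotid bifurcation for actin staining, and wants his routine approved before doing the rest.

**Review.** He should change the dissection before opening another head. The log records an assumption, since resistance can be felt well before the bifurcation or not at all. In this strain, the likeliest puncture site is the proximal internal carotid, just after its entry into the skull. A pronounced bend there probably directs the filament into the wall. His short segment risks omitting most of the lesions he wants to measure.

A brief check will show how his own setup behaves. He should take several newly euthanized C57Bl/6J males, insert the same type of filament roughly 2 mm beyond resistance, and keep it there, as the empty hole is very hard to see. Working forward from the foramen magnum, he should open both sides of the skull and remove its roof. Gentle pressure on the cerebellum will ease the brain away so that he can follow the filament out of the carotid canal. He should write down where it leaves the artery and clip it before extracting the brain.

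For the nine stored heads, the essential change is to bring the canal's inner opening into view and cut the artery flush against it. Any length left behind could contain the lesion. Individual mice differ, so he should also carry the dissection beyond the bifurcation, preserving the root of the middle cerebral artery and the proximal anterior cerebral artery.

He should then cut serial sections starting at the canal end, and measure only where a wall defect has continuous vessel before and after it. Where no defect appears, or one abuts the end of the specimen, he should examine the remnant in the skull base. That includes the head already dissected. If this is frequent, decalcifying artery and bone together is worth considering.

The proximal location is supported mainly by a little cadaver work in females, and the cutting landmarks are not histologically validated. His own check therefore matters, and it will need repeating with any other strain or filament.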